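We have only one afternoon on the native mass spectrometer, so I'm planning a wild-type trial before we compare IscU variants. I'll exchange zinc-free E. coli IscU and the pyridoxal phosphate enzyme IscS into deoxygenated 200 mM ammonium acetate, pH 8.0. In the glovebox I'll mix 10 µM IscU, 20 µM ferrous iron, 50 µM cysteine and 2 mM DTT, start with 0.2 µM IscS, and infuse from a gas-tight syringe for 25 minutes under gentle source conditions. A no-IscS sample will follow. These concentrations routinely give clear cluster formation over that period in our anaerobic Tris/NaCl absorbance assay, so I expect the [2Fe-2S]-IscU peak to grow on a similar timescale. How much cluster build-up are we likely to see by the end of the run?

Your absorbance assay shows that these concentrations work in Tris/NaCl, so the question is what changes on the way to the spectrometer. Supply is adequate, since 20 µM iron could load all 10 µM IscU and cysteine is in excess. The glovebox and gas-tight syringe address oxygen, and gentle source conditions should limit cluster loss. Iron and sulfur adducts could mimic product, but your no-IscS sample helps identify nonenzymatic ones.

That leaves the rate. Filling half the IscU takes 10 µM sulfide, or 50 turnovers per IscS, which is at least two per minute throughout the run. With so little enzyme, a severalfold slowdown could turn clear formation into a marginal peak.

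Could the buffer do that? Ammonium acetate preserves many folds and complexes, but that doesn't guarantee catalysis. At pH 8.0, 200 mM contains roughly 10 mM free ammonia, which could interfere with the Schiff-base chemistry of pyridoxal phosphate. Tris is also an amine, but it is much bulkier, so tolerance of one doesn't establish tolerance of the other. Acetate also weakly binds ferrous iron, and replacing the salt may alter IscS–IscU association. None of this proves inhibition, but nothing you have measured excludes it. If turnover stalls, the reaction and the no-IscS sample will look alike, and you could spend the afternoon tuning the source for a product that isn't there.

I therefore wouldn't count on the Tris timescale. Build-up could be slight or undetectable at 25 minutes, and your present data can't support a percentage. Before the instrument day, run your anaerobic absorbance assay with the exchanged proteins in the exact ammonium acetate mixture, alongside Tris/NaCl. Use that curve to set the IscS concentration and reaction time, and start the infusion trial once you have seen cluster form in that buffer.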